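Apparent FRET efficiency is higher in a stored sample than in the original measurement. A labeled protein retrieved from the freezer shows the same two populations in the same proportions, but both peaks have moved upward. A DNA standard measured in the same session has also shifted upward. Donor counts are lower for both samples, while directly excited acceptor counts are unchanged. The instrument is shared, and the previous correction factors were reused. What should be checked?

Check the donor detection path first. A shift in both samples, with fewer donor counts and unchanged directly excited acceptor counts, points to reduced donor detection efficiency. That raises gamma, so the old correction factors overestimate FRET. The protein is probably fine.

1. Confirm that the donor emission filter and dichroic are the original ones and are properly seated, since another user may have swapped them or added an attenuator.
2. Align the donor detector, and its pinhole if separate, using free donor dye. Compare brightness per molecule with earlier records at the same laser power. Lower excitation power alone would not move the peaks.
3. If the signal remains low, check the detector and its acquisition settings. Should the hardware pass, try fresh buffer, since a shared contaminant could quench the donor.
4. Remeasure background, leakage and direct excitation, then determine gamma and beta from at least two DNA standards with well-separated efficiencies.

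The existing data can probably be rescued. Before changing anything, record the standards in the current configuration, or find the gamma that restores that session's DNA peak to its established value. If the corresponding correction also returns both protein peaks, the instrument explains the shift. Only a remaining difference would justify investigating storage damage.

Running the standard at the start of every session will catch this early.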